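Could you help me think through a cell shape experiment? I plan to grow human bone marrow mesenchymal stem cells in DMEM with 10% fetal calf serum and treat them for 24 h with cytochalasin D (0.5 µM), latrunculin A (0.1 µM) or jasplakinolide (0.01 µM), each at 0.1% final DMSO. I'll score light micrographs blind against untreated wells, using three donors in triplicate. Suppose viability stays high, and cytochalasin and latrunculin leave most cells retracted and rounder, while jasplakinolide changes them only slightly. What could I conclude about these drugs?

You could conclude that, at these doses over 24 hours, cytochalasin D and latrunculin A markedly disrupt the spread shape of these cells without substantial killing, while jasplakinolide has little effect on shape.

Cytochalasin caps the growing ends of actin filaments, and latrunculin sequesters actin monomers. Getting the same rounding through two different mechanisms strongly supports a need for intact actin filaments to keep the cells spread. High viability argues against rounding caused by death, and blind scoring across three donors supports the reliability of the pattern.

Your untreated wells lack DMSO, so could the solvent be responsible? At 0.1%, it is generally well tolerated and would not be expected to round these cells. More decisively, the jasplakinolide wells contain the same amount and barely change, so DMSO cannot explain the pronounced retraction with the other two drugs.

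Jasplakinolide stabilizes filaments, and 10 nM is a low dose, so its mild effect is reasonable and applies to that concentration only.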